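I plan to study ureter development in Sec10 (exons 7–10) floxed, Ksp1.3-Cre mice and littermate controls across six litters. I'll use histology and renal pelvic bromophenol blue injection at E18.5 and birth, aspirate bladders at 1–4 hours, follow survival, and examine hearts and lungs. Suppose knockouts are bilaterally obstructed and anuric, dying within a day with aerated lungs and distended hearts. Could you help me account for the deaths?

The obvious explanation is obstructive renal failure. The placenta clears fluid and solutes until birth, after which anuric pups accumulate potassium, acid and, with feeding, fluid. Aerated lungs argue against lethal pulmonary hypoplasia.

Sec10 deletion in the heart or lungs could undo that reading, but Ksp1.3-Cre targets renal and genitourinary epithelia, making this unlikely. Complete bilateral obstruction is also lethal by itself and can explain the distended hearts.

The renal explanation holds. The pups most likely die of anuria, with hyperkalemia, acidosis and volume overload ending in arrhythmia or heart failure.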